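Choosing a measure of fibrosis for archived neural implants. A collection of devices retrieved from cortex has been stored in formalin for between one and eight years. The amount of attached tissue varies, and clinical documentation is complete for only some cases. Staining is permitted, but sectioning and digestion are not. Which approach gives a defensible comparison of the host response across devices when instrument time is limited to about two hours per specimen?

I'd use second harmonic generation imaging to measure collagen thickness on the intact devices. It needs no stain and tolerates prolonged formalin much better than immunolabelling, though it misses glial scar.

Normal pia pulled off at retrieval also contains collagen. Exclude tissue whose vessels match a mirrored pre-implant cortical photograph from fibrosis scores, though scar may coexist. Without vessels or photographs, report adherent collagen of undetermined origin.

Allow 20 minutes for an overview, 80 for stacks at six to eight systematically chosen sites, and 20 for setup and a tendon reference. Try 880 nm excitation with a 440 nm filter and circular polarisation. Compare thickness and collagen fraction within a fixed depth, since brightness varies with scattering.

Report tissue coverage separately and treat bare areas as missing, because tissue may have torn away at retrieval. Analyse by device, adjust for storage time, and restrict clinical comparisons to documented cases.

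Without a multiphoton microscope, optical coherence tomography gives total tissue thickness, but isn't specific for collagen.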